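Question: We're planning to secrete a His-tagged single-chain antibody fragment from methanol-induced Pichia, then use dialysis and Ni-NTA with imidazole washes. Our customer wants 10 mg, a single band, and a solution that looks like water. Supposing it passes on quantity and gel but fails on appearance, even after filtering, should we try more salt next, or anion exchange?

Answer: Both options assume that the offending material parts easily from your protein. When an impurity is fastened to the product, further separations tend to move the two together, costing yield while the gel looks fine throughout.

If the tint is yellow, suspect the Pichia pigment that behaves this way on nanobodies. It survives imidazole, 1 M NaCl and anion exchange, probably because charge is only part of its hold.

I'd try washing the protein on the nickel resin with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 without detergent. Nanobodies come out colorless with no noticeable loss, which Triton X-100 doesn't achieve. Your fragment is untested and may be more fragile, so compare small treated and untreated batches for recovery, binding and absorbance at 350–500 nm. If binding suffers, try 0.1–0.5% LDAO and scan again, since those strengths may not clear the color.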